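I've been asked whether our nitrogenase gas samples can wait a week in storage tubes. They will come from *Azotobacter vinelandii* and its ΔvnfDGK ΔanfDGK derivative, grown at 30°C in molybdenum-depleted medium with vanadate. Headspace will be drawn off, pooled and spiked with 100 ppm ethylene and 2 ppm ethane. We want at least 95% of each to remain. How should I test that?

One strain has lost two routes to a product, and I'm measuring only the product. A surviving route could fill the gap unnoticed. That may well happen here: this mutant can match its parent's ethylene and 0.6% ethane, plausibly because its abundant NifDK protein takes up vanadium cofactor.

But to mislead me, that would have to enter a claim about which protein made the gas, or a blank assumed to be empty. I'm comparing one pool of gas with itself, away from any cells, and the spike guarantees something to measure.

An ordinary stability test will do. I'll fill replicate tubes, read half immediately and half after seven days against fresh standards, and divide stored by initial concentration for each gas.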